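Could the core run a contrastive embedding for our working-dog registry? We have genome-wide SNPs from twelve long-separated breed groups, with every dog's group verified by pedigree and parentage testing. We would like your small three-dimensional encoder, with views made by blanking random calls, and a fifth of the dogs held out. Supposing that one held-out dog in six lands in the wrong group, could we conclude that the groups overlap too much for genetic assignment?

Faulty labels would normally be the first suspect, but yours are verified. The difficulty is that the model would only ever practise on incomplete yet otherwise perfect copies. That probably teaches a learner to recognise individuals, leaving it unprepared for examples that are similar without being identical.

Your held-out dogs are just such examples, so their misplacement could reflect the training, and you might abandon a workable test. Among distinct breeds, blanking alone yields about four times the error of allele flipping, and blanking more is no cure.

So you couldn't conclude that. Let us train chiefly with unflagged flips, which turn a homozygote into a heterozygote, or a heterozygote into a randomly chosen homozygote. We would draw each view's rate uniformly from about zero to 0.99, unrealistic as that sounds, and blank calls only afterward. Investigate overlap only if the same groups remain confused under that training across several seeds.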